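A vessel that stops dilating to a drug after capsaicin treatment seems to prove that the drug works through sensory nerves. That reading is too quick. Besides silencing those nerves, capsaicin releases a peptide that can suppress nitric oxide from the vessel wall, so a drug acting there could fail too.

Similarly, BES is added to lake water to stop methane-producing microbes, and the drop in output is taken as their share. In oxygenated water it can also stimulate production, possibly by photosynthetic bacteria, shrinking the estimate. The errors run opposite ways, but each comes from a blocker with a second influence on the measurement.

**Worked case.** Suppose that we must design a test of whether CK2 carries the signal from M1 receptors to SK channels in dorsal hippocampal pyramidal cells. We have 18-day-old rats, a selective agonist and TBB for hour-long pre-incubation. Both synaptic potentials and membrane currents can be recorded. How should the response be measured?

The more processes feed a readout, the more openings TBB has for a second influence. EPSP decay, like vessel tone or methane output, has several. Which way it errs must be learned by experiment: CK2 inhibitors can slow it even when SK is blocked, possibly via NMDA receptors. An agonist may then add almost nothing in TBB, although SK current still falls. Once normalized to the treated baseline, this looks like proof of CK2 dependence.

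Measure the apamin-sensitive current instead. Under perforated patch, with 1 μM TTX and 10 μM XE-991, step from −50 to +10 mV for 100 ms. Record the tail at baseline, in agonist and in 100 nM apamin. If CK2 is required, TBB should preserve more of the apamin-sensitive part than vehicle does. Evidence on the slowing is inconsistent across laboratories, so test a TBB wash-in, with and without apamin, before adding EPSP data.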